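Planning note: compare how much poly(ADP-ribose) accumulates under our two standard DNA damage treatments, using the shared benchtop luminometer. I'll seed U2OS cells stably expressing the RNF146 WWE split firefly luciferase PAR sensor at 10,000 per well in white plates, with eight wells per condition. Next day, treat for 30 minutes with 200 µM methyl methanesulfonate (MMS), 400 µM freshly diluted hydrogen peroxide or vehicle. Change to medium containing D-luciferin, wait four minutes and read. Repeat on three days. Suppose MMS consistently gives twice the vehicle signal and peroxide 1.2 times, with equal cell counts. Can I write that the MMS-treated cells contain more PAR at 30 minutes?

Your sentence requires a given amount of PAR to produce the same light under both treatments. Eight wells on three days make noise an unlikely explanation, equal counts rule out cell loss, and fresh dilution deals with degraded peroxide. Peroxide-induced PAR may peak early and be falling by 30 minutes, but that would not invalidate a claim about that specific time.

The harder problem is that firefly luciferase needs ATP, and with only luciferin in the medium, the cells must supply it. Peroxide at several hundred micromolar can lower ATP substantially within half an hour, both by inactivating GAPDH and through strong PARP1 activation, which consumes NAD⁺ and suppresses glycolysis. The cells making the most PAR could therefore be the least able to report it, while remaining attached and countable. Oxidation of the luciferase could reduce the signal further. MMS can also drain ATP, but 200 µM for 30 minutes is a fairly mild exposure, so you cannot assume the effects cancel. Nor is four minutes in fresh medium enough to count on recovery.

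The distortion needn't be large. If peroxide reduced light output per assembled sensor by 40%, a true twofold response would read as your 1.2, and anything greater would conceal a reversed ranking. I can't tell how much suppression occurs in your U2OS cells, but that amount is plausible, and it would reproduce on all three days.

So I wouldn't write it yet, because there is a substantial risk that the gap reflects impaired light production. Repeat the treatments at the same cell density and medium depth, and measure PAR at 30 minutes by immunoblot or dot blot, lysing rapidly with PARP and PARG inhibitors present. Let that decide the ranking. For now, you can say only that MMS gave more sensor luminescence.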